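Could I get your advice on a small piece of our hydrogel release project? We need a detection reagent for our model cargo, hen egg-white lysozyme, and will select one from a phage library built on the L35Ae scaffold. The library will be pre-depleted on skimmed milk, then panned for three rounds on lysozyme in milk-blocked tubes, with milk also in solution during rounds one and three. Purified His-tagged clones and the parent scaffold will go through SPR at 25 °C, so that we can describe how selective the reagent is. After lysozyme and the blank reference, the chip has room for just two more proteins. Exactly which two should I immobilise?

Let's follow a phage through the selection and see what could survive besides a truly selective binder. Pre-depletion removes clones that stick well to the milk coating, which is mostly casein. The remainder meet lysozyme, and in rounds one and three anything captured by dissolved milk is poured away. Round two lacks that competition. Strong casein binders face repeated losses, so casein would be a poor use of a channel.

It is tempting to extend that reassurance to all milk proteins, but milk contains alpha-lactalbumin, which shares lysozyme's fold and a good part of its sequence. It is a minor component and may be poorly represented on the depletion surface. In solution it competes, but a phage that binds it reversibly can let go, settle on densely coated lysozyme, survive the washes and be amplified. We have therefore selected against this cross-reaction without showing that it is gone. We need to measure it on the purified clones.

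The other way through is charge. Lysozyme is strongly positive at neutral pH, while the main milk proteins are acidic, so a clone with an acidic binding patch could escape depletion and be enriched. It would also ignore alpha-lactalbumin and look convincingly selective. The parent scaffold cannot expose this, because the patch would come from the randomised residues. Ribonuclease A is basic, almost the same size as lysozyme and differently folded, which makes it a suitable test.

Serum albumin would mostly report general stickiness, which these two proteins and the blank already address. Another bird's lysozyme would probe fine specificity that hardly matters when our cargo is only the hen protein.

We should immobilise bovine alpha-lactalbumin, in its calcium-bound form, and bovine ribonuclease A. Cross-reaction with alpha-lactalbumin remains a real, unproven risk despite the milk steps. We can be confident about that choice, and reasonably sure that ribonuclease A is the best use of the last channel.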